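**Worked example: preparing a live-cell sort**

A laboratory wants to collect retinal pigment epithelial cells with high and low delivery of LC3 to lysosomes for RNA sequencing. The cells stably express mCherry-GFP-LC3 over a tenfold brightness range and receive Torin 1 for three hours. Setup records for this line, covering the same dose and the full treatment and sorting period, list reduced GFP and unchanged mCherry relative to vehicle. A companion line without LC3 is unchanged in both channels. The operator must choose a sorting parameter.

The unchanged mCherry in the setup records settles the choice. It shows that red fluorescence is a steady reference for this line, dose and duration, so the customary per-cell ratio is appropriate.

Trouble arises when lysosomal breakdown removes mCherry almost as quickly as acid quenches GFP, as can happen within six hours. The quotient then conceals much of the response, and each channel's loss needs its own score, corrected against identically treated cells expressing mCherry-GFP alone. Here there is no such common decline.

The operator should gate viable singlets with red signal clearly above background, define GFP/mCherry as a derived parameter, and collect both tails of its distribution. Low values mark greater delivery to acidic compartments. Sorting on green alone would largely separate cells by reporter expression. A sample treated with bafilomycin A1 alongside Torin 1 should confirm that the shift depends on acidification.

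Reporter behaviour is not consistent across laboratories, so anyone adapting this sort should compare treated and vehicle mCherry intensities under their own conditions before setting gates.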